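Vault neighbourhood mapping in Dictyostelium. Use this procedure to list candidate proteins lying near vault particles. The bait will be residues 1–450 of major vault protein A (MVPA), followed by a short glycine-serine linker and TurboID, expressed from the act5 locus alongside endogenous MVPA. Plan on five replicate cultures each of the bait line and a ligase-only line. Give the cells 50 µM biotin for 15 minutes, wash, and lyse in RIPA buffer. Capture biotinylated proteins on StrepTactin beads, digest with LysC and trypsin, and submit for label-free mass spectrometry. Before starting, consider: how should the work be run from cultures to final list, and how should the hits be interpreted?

TurboID labels proteins within roughly 10 nm of itself, so the list will describe vaults only if the bait enters them. Residues 1–450 cover about half of MVPA, mainly the repeat domains of the barrel wall. They omit the long cap helix, whose packing against neighbouring chains drives assembly. Endogenous MVPA will make its own vaults, while the fragment will probably stay largely free. Its hits could be reproducible across five cultures and enriched over ligase alone, yet reflect only the neighbours of an unassembled fragment.

Rebuild the bait with full-length MVPA, remembering that an N-terminal ligase tends to face the lumen and a C-terminal one sits at the cap. Confirm that it co-sediments with endogenous vaults on a sucrose gradient. Then carry out the labelling, capture and digestion as planned, processing both lines together. Rank proteins by enrichment over the ligase-only line at a controlled false discovery rate, and treat them as candidate neighbours, which need not bind directly.

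Change the bait before growing the cultures, because hits from residues 1–450 cannot be assigned to vault particles.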